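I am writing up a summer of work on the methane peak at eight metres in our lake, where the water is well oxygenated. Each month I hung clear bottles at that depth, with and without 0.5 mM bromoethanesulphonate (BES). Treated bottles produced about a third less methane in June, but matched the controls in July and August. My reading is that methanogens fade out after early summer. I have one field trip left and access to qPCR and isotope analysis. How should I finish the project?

Spend the trip getting independent evidence of methanogens, because your seasonal pattern has another explanation. BES sometimes drives methane production up in water like yours, even many-fold, and this response varies between dates.

Each monthly difference equals eM − S: methanogenic production M times the fraction inhibited e, less the additional net production S that BES triggers. Methanogens might have stayed equally active while S grew. Such masking is reasoned rather than demonstrated, but July and August set no upper bound, and June's third may be an underestimate.

First, secure DNA and RNA from the start and end of incubation, with unamended bottles taking priority. Measure mcrA and methanogen 16S rRNA in both. If neither is detected and your limits are adequate, a small contribution is defensible. If they are expressed and BES lowers production, methanogens probably contribute, by an undetermined amount.

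Second, deploy clear and darkened bottles, each with and without BES, plus sterile-filtered pairs for abiotic production. Expose another set to roughly 500 µmol photons per square metre per second. If strong light mimics BES, suspect phototrophs, though reduced oxidation in light could also contribute.

Third, retrieve and sacrifice triplicates repeatedly within 24 hours, checking oxygen. Use two-sided slope comparisons, with piecewise fits for longer deployments.

Fourth, express phnJ, pmoA, DPOR and COR transcripts relative to recA. The first tracks methylphosphonate cleavage, the second oxidation, and the others pigment synthesis. Higher DPOR and COR under BES signal that other organisms are reacting, although the photosynthetic explanation remains tentative.

Fifth, combine concentrations (C) and carbon isotope values (δ) for every treatment: δsource = (Cfinal × δfinal − Cinitial × δinitial)/(Cfinal − Cinitial). This requires negligible oxidation, and a light signature cannot distinguish methanogenesis from the stimulated source.

Do not use this trip to correct earlier months. Unless you preserved suitable samples then, present those results solely as net responses to BES.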